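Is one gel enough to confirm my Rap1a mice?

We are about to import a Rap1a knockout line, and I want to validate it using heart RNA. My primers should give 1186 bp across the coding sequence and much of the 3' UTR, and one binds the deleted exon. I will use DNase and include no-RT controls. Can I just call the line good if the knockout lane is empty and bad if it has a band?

No, because you should expect a band from a good knockout. Mouse Rap1a has two expressed retrocopies, which are DNA versions of its spliced mRNA lodged elsewhere in the genome. Both of your primers bind them, and neither DNase nor a no-RT control deals with their RNA. You can locate them, and the bases that set them apart, by searching mouse assemblies with the mRNA for hits lacking the gene's introns.

Add an NlaIV digest to your plan. It splits your parental amplicon into 213 and 973 bp pieces without cutting either copy. Load digested and undigested product side by side for each genotype, and digest some pure parental product to prove that the reaction finished. Some wild-type product will remain uncut, since it includes the copies and possibly parent-copy heteroduplexes.

If the knockout gives the two smaller pieces, look into contamination, misgenotyping or incomplete deletion. If only the wild type gives them, conclude that your knockout hearts lack parental transcript carrying that exon, and keep the line.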